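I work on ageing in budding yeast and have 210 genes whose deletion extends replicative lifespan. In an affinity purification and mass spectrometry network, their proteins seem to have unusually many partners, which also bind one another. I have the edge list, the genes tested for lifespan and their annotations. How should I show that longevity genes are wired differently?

The usual first move is to compare with 210 random genes. However, lifespan genes tend to concentrate in processes such as translation, whose proteins form dense complexes regardless of any effect on ageing. Purifying every protein systematically would not remove this, and equalising degree would not equalise function.

Instead, assemble tested genes without a lifespan effect into sets with your list's functional makeup. Choose several dozen broad Gene Ontology processes, leaving out electronic annotations and those inferred from physical interactions, and drop unannotated genes. Begin with a random set of equal size. Measure its mismatch as the sum of squared differences in per-process gene counts. Try random single replacements and keep each one that reduces the mismatch, for up to 100,000 tries. Swapping is necessary because one gene often counts towards several processes.

Make 1,000 sets, confirming that they match well and differ from one another. Compare degree and clustering quartiles against these and against unmatched sets. The approach has mainly been examined with human disease genes, so let that comparison show how much function explains in yeast.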